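A contact assay is meant to tell you whether a compound kills an insect. Yet a greasy insecticide, fully dissolved, can leave citrus psyllids unharmed until you add a trace of surfactant, which probably helps it across their waxy surface.

Antibody staining is meant to tell you how much protein cells have. Yet cultured T cells can stain less for the receptor TIM-3 while accumulating it internally. Either negative can reflect a failure to arrive.

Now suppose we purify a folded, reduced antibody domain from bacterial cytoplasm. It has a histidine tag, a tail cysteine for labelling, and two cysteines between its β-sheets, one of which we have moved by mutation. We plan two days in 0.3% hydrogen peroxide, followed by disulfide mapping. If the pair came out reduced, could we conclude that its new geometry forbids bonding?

Once again, the agent is outside and the target inside, so no response may mean no encounter. The sheets correspond to the wax or membrane, and peroxide to the insecticide or antibody. We might discard a perfectly good design.

For this domain that is a suspicion, but titin's buried pairs do resist days of peroxide, probably through exclusion. What works there is a catalyst, which neither analogy would have told you. So remove chelators and reductants, and try 1 mM CuCl₂ with 0.3% peroxide overnight, cold and at room temperature, alongside the reduced parent domain. Recover the tail thiol with 20 mM TCEP for 30–60 minutes on ice, which a buried bond should survive. Then check for damage and map again.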